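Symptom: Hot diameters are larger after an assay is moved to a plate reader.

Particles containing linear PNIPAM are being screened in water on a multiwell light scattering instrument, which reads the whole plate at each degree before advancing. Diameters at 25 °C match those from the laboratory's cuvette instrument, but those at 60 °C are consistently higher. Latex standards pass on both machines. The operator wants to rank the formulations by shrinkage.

A ranking from this plate could discard strongly responsive formulations. Reading every well at every degree makes heating very slow, and uncrosslinked PNIPAM ends up larger when it crosses its transition slowly. An extra soak at 60 °C is unlikely to help.

To diagnose the problem, divide the temperature increment by the full time spent ramping, holding and scanning. One degree per ten-minute pass is just 0.1 °C/min.

To correct it, follow these steps.

1. Read a few wells five times at 25 °C, keeping concentration constant.
2. Remove all intermediate setpoints and drive to 60 °C at about 10 °C/min or faster. Verify this in a spare well, and use cuvettes if the plate cannot keep up.
3. Wait roughly 30 seconds, then collect five stable readings.
4. Check recovery at 25 °C over three to five cycles.
5. Rank by 100 × (1 − hot diameter/cold diameter), recording rate, weighting, medium and elapsed hot time.

Reserve stepped scans for finding transition temperatures. With PBS, heat only a few samples per run, since wells read last have had longer to aggregate.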